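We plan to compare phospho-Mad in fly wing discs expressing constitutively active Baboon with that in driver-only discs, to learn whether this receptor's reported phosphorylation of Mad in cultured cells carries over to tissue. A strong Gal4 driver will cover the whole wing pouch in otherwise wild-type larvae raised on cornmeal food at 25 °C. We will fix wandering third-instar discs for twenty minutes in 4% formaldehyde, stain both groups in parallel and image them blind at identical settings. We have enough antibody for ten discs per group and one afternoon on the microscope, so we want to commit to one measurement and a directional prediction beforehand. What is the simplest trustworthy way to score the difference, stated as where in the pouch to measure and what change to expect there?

The tempting prediction is that an extra Mad kinase gives us more phospho-Mad, most visibly at the sides of the pouch where the normal signal is low. But we are adding it to tissue in which Dpp already drives strong phosphorylation through Thickveins, so we need the net effect on both routes.

How much should Baboon add? Its preferred substrate, Smad2, is present at normal levels in these larvae and should compete with Mad for the receptor. Direct phosphorylation of Mad could therefore be modest, even though it is detectable in cultured cells.

What might it take away? Baboon and Thickveins share the type II receptor Punt, and an activating mutation needn't stop Baboon from binding it. With a strong driver, we could tie up enough Punt to weaken Dpp signalling. Activated Smad2 may also compete for Medea or change the expression of pathway regulators. We could thus be trading an efficient route to phospho-Mad for a poor one, with the largest loss where Dpp signalling is normally strongest.

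Could the lateral pouch still be the better place to look? There is little signal to lose there, but any gain is likely to be close to background, which is a poor bet with ten discs. A whole-pouch mean could blend central loss with lateral gain. Baboon may also enlarge the pouch, so we should place our region by anatomy and relative width. Parallel staining and blind imaging at identical settings already deal with the main technical biases.

Let's measure mean background-subtracted phospho-Mad in the central third of the pouch along the anteroposterior axis, covering both peaks beside the compartment boundary, and compare the groups using one value per disc. We should predict a decrease with active Baboon. We can be moderately confident, since the competition is inferred and we don't know that Punt is limiting.

Our one precaution concerns interpretation: a decrease would show that Baboon's net effect in this tissue is to lower phospho-Mad, while leaving open whether it also phosphorylates some Mad directly.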